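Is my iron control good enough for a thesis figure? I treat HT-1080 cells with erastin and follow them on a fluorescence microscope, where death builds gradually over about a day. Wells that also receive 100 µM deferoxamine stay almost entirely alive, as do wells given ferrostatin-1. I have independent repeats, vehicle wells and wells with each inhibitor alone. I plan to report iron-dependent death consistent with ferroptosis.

Yes, that reading is sound. Deferoxamine becomes a doubtful test chiefly when ferroptosis is set off abruptly, as with light-driven GPX4 degradation. Because it enters cells slowly, it can then shield neighbors while the triggered cells die, even after a long pretreatment. That situation calls for a permeable chelator such as 100 µM 2,2′-bipyridyl.

Your cells are responding to a drug over about a day, and deferoxamine often blocks this slower kind of ferroptosis. It also protects nearly your whole culture, so there is no unrescued population to explain.

Go ahead with the ordinary analysis. Plot the percentage of dead cells over time, calculate the area under the curve for each independent repeat, and compare erastin alone with each cotreatment. Show the ferrostatin-1 result as evidence that lipid peroxidation is involved.

Chelator performance is not uniform across laboratories, so confirm that protection appears in each of your repeats. Check the deferoxamine-only wells too, because prolonged iron withdrawal can slow growth and change cell counts.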